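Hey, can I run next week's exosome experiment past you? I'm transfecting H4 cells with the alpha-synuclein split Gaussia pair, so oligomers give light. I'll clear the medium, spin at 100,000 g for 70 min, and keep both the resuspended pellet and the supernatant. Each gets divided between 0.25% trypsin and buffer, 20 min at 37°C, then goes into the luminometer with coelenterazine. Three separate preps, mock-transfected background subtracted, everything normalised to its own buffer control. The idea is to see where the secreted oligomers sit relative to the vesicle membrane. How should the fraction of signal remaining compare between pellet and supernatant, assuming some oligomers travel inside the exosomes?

If this gave you a wrong answer with tidy controls, the likeliest culprit would be treating survival in trypsin as proof of a membrane, since neither the mock nor the buffer control shows that digestion finished. But 0.25% is 2.5 mg/mL, roughly 100 µM, which is a large excess over your reporter. Trypsin needn't destroy an oligomer's core either, only cut the exposed synuclein, linkers or luciferase enough to stop the light. Twenty minutes at 37°C should do that, and your supernatant will show how well it works on free material.

The comparison could also be skewed by serum, whose trypsin inhibitors would stay in the supernatant and make free oligomers look protected. They would have to neutralise most of the enzyme, though. If 0.25% is your final concentration, it should exceed the inhibitory capacity of even 10% serum, and collecting in serum-free medium removes the issue.

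Finally, the spin could bring down compact aggregates that resist trypsin without being inside anything. To account for the pellet's protection, they would have to keep their luciferase both active and inaccessible, which is less likely than just retaining a resistant synuclein core. You can check with a pellet aliquot given trypsin plus about 0.1% saponin or Triton, normalised to detergent alone because detergent can alter Gaussia output. Membrane-protected signal should then disappear.

I'd go ahead, and I'd expect the pellet to keep a clearly larger fraction of its signal than the supernatant. The supernatant should fall close to background, while the pellet should drop only partly, losing oligomers on the vesicle surface or sedimented alongside. Coelenterazine crosses membranes and trypsin doesn't, so the enclosed oligomers will still give light. Treat the surviving fraction as an approximate measure of the luminal share, since light output may differ inside and outside the vesicles.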